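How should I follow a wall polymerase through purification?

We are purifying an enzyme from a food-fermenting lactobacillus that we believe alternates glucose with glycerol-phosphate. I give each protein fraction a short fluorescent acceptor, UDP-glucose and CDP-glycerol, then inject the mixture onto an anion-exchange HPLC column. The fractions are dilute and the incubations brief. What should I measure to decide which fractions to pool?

The usual first choice would be the area of later peaks, but that could make you discard active fractions. In galactose/glycerol-phosphate chains, the neutral sugar reduces retention while the charged unit increases it, and products five or more repeats longer can almost coincide with acceptor. That evidence comes from one polymer family on one column type. Your glucose polymer may behave similarly, so pool by PAGE until you have checked.

1. Build short standards one transfer at a time, removing enzyme by filtration between steps. Mutants with a single working domain are ideal. Without them, supply one donor at a time and remove leftover donor too.
2. Inject the standards to measure your column's blind range. Also verify that a 25% polyacrylamide gel distinguishes them from acceptor.
3. Assay fractions with 50–250 µM acceptor and 5 mM of each donor. Aim for 25–50 nM polymerase if you can estimate it, since concentrated enzyme may initiate its own chains. Set the incubation from a time course of active wild-type material.
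4. Carry that material along as a positive control, together with reactions lacking enzyme, lacking acceptor and containing each donor alone.
5. Quench, dilute with an equal volume of 2 M sucrose, and electrophorese, always including plain acceptor.
6. Scan for the tag, which should help with the smallest products, and follow with the established Alcian blue and silver stain.
7. Pool fractions producing an acceptor-dependent smear or ladder unlike the plain acceptor and one-donor lanes. Judge positions against those lanes, because the tag and charge both influence migration.

For borderline fractions, HPLC can still help. Supplying only the next required donor tests for a single transfer, probably earlier for glucose and later for glycerol-phosphate. To test polymerization, leave the reaction overnight with donors in hundredfold excess and look for strongly retained polymer. A stationary peak with both donors present is never sufficient reason to discard a fraction.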